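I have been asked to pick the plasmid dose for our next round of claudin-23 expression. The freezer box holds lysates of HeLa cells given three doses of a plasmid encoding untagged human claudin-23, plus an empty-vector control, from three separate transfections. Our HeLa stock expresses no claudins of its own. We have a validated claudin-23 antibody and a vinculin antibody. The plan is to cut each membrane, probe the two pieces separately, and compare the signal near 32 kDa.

Is there any reason to keep the membrane whole? There would be if I were looking for native claudin in an epithelium. There, claudins assemble with one another and can stay together in SDS, which is probably why claudin-23 can run near 130 kDa in T84 cells. A transfected lane would not locate that band, and I would need full lanes and knockdowns.

These samples, though, are all transfected HeLa cells with no other claudins. That is the very setting in which claudin-23 runs as a single band at about 32 kDa. I am not carrying a band position from one cell type to another, and the empty vector already shows me the same cells without the protein. The plan is fine as it stands.

1. I will measure protein concentrations and prepare equal amounts with our usual buffer, reducing agent and heating conditions.
2. I will run each transfection set on a 12% gel, with a ladder and its empty-vector sample.
3. After transfer, I will check for even loading with Ponceau S and cut at about 70 kDa.
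4. I will block both pieces, probe the lower for claudin-23 and the upper for vinculin, then wash, add secondary antibodies and wash again.
5. I will take unsaturated exposures and confirm that the 32 kDa band is missing from the empty-vector lane.
6. I will subtract local background and divide each claudin signal by the vinculin signal from the same lane.
7. I will express those ratios relative to the highest dose on each blot, then compare them across the three transfections.

I will recommend the lowest dose that reliably gives the expression we need, and record the observed mass and sample preparation with it.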